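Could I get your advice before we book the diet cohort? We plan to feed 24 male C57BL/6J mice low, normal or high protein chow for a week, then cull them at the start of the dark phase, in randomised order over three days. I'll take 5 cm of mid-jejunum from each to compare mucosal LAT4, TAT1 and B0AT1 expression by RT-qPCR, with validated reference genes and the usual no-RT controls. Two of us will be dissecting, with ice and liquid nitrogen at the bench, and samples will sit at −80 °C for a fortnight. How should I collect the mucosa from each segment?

The main choice is between scraping the mucosa and isolating the epithelium, and it turns on whether diet could change what ends up in your tube enough to mimic regulation. A scrape includes lamina propria and some immune cells along with the enterocytes carrying your transporters. Protein intake can alter villus dimensions, but after only a week in otherwise healthy mice, epithelial RNA should still dominate in every group. EDTA isolation would buy a little purity at the cost of an incubation during which transcripts can change or degrade.

Depth also deserves a thought, because these transporters are expressed mainly in mature villus cells, so a light scrape could read higher than a deep one. Fortunately, jejunal mucosa comes away readily and leaves a visibly translucent muscle sheet, giving both dissectors the same endpoint. With the order randomised, small differences in technique are unlikely to track diet.

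The groups may also have different amounts of chyme and pancreatic enzymes in the lumen, including RNase. That could matter if the tissue sat warm and unwashed, but a prompt cold flush removes most of it, and you have two people and liquid nitrogen at hand. A fortnight at −80 °C is then harmless, so a stabilising solution would add little.

I would use ordinary glass-slide scraping, and I am confident it will serve this comparison. Take the segment straight after the cull, flush it with ice-cold PBS, open it lengthwise and lay it lumen upwards on a glass plate over ice. Drain off the excess buffer, hold one end, and draw a clean slide along it with even pressure until only the translucent layer remains. Transfer the scrapings into a labelled, prechilled tube and snap-freeze, which should all take just a few minutes per mouse. Five centimetres will give ample RNA for your three targets and reference genes. On extraction day, homogenise the frozen material directly in lysis reagent. You can go ahead and book the cohort.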